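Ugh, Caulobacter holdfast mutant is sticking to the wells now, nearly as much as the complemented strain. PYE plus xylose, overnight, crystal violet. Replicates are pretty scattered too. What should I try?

My first bet is background from settled cells and uneven washing, given the scatter. Next is contamination or a mix-up with a holdfast-positive strain. Third, if your mutant carries a xylose-inducible copy of the gene, the xylose is simply inducing it, so use an empty-vector mutant as the negative control.

The quickest way to tell is to look at the culture you used. Add fluorescent wheat germ agglutinin at about 5 µg/ml for 15 minutes, rinse, and image beside wild type. Polar spots and rosettes mean holdfast is being made, so check the genotype by PCR. Cells of the wrong shape mean contamination. Clean Caulobacter without spots points to the assay.

For the next plate, restreak from the freezer and start three colonies per strain. Dilute log-phase cultures to an OD600 of 0.05, use six wells each, and fill the outer wells with water. Include medium blanks, wild type and, if available, NA1000 as a non-sticking control, and run everything with and without xylose. Shake gently at 30°C with a lid and humidity.

Read the OD before washing, then rinse three times by submerging the plate. Stain with filtered 0.1% crystal violet for 15 minutes, rinse until clear, dissolve in 30% acetic acid and read at 570 nm. If background persists, switch to a one or two hour attachment assay, or count cells on coverslips.

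If the empty-vector mutant sticks only with xylose, the sugar itself may be suppressing the defect. That's a long shot in Caulobacter, but you'd then need to complement from the native promoter without xylose.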